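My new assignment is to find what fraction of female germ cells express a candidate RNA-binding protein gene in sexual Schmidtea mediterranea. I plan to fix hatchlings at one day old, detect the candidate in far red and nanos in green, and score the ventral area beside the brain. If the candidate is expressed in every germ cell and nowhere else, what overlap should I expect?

I am treating one marker as the complete definition of my reference population. If unrelated cells express it too, they dilute any property peculiar to the real members. Cytometrists face this when a Rorc reporter used for innate lymphoid cells also lets T cells into the count, inflating the total against which any subset is measured.

Here the dilution comes from anteroventral nanos-positive cells that lack piwi-1 and are probably somatic. They make up about 60% at this age, inflating the female count roughly 2.5-fold, with no equivalent on the male side. Even a perfect candidate would therefore overlap only about 40% of my green cells, and I might announce a germ cell subtype that doesn't exist.

I'll add piwi-1 in a third probe channel. Using klf4l as the reference would cover only about 56% of the female germ cells. With the candidate channel hidden, I'll mark nuclei surrounded by both nanos and piwi-1 in individual sections, then ask how many of those express the candidate.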